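Can adding more material give less of what is wanted? Certain sticky protein domains form liquid droplets that grow and merge at moderate concentration. Dissolved at several times that level, they give tiny droplets that do not fuse, and the sample may even look clearer. Overly strong contacts between helices possibly arrest growth.

An aerolysin nanopore recognises microcystins, peptide pollutants of water, by the brief dip each makes in an electric current. An overloaded pore gives stepped, lingering dips and fewer that can be used. The explanation may be aromatic sticking, or one molecule following another inside.

These cases need not share a mechanism. Both show that adhesive molecules can behave quite differently in a crowd.

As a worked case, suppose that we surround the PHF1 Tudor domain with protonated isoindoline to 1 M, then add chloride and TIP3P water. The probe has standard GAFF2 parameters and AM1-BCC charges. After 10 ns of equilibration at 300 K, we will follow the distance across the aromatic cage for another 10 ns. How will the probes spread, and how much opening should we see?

This plan also counts on abundance, and uses a molecule whose flat face can adhere to its neighbours. Probe entry is the productive event, as fusion and clean dips were above. Any probes detained in clusters are unavailable for it, so opening may be undersampled and the cage judged too stiff. The analogies cannot say by how much. Their remedy, dilution, would also sacrifice the frequent encounters that short simulations need.

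For this model, expect uneven mixing. The rings π-stack in spite of their net charge, probably helped by counterions that screen repulsion over about 3 Å. Examine a pilot for long-lived stacks and a strong ring-centre radial distribution peak at 3.5–6 Å. To remove them, add an uncharged dummy atom at each ring centre, interacting only with other dummies, with Rmin = 12 Å and ε = 0.0001 kcal/mol. This costs about 53 kcal/mol at 4 Å but only 0.4 at 6 Å. Confirm that the distribution has become homogeneous, and discard the mixing period before measuring the cage.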